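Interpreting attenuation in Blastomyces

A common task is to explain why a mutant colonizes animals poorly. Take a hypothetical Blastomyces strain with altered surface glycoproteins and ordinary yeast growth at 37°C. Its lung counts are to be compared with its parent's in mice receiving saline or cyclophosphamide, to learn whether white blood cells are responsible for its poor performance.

Cyclophosphamide can cool mice by about 1°C, while healthy animals approach 38°C nightly. A culture at 37°C therefore misses heat that controls experience. The drug rescues a heat-sensitive Histoplasma mutant, probably through cooling, though possibly through immunosuppression, which is reason to check Blastomyces.

Compare parent, mutant and complemented strains at both 37 and 38°C, dividing mutant growth rate by parent growth rate. Take both groups' core temperatures by day and by night. Credit immunity for rescue only when relative growth and viability remain steady across the measured range.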